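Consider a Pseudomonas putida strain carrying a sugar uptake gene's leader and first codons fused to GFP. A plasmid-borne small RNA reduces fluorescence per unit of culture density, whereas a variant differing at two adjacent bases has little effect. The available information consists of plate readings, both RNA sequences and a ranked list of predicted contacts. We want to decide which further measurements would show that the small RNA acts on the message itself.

Start with what produces a reading. Fluorescence equals a reporter's basal output multiplied by the fraction that escapes repression. Leader changes can alter basal output, so cancel it separately for every reporter:

R = activity with empty vector / activity with small RNA.

Now suppose one small RNA segment can pair at sites A and B. Ideally, a duplex forms when both partners are original or both carry complementary changes. This gives the following contacts.

| Reporter changed at | Original RNA pairs at | Variant pairs at |
|---|---|---|
| Neither site | A and B | Neither site |
| A | B | A |
| B | A | B |
| Both sites | Neither site | A and B |

If strong repression needs both contacts, the variant achieves it only in the last row. Repairing A alone therefore fails although A is real. If either contact suffices, both RNAs repress in the middle rows, so persistent repression by the original cannot exclude A either. Only the last row reverses every contact.

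The procedure follows from this table.

1. Find B before cloning. Compare the 10–15 bases around the mutation with the whole leader and early coding region, permitting wobble. Repeat with A masked, inspect by eye and keep weak matches wherever they lie.

2. Draw each duplex to locate the opposing bases. Restore pairing while preserving local folding, the start codon and the Shine-Dalgarno core.

3. Build every row. The last needs four substitutions.

4. Measure each reporter with vector, original and variant, and compare the R values with the table. A clean switch at one site already establishes pairing.

5. Test the doubly changed leader against both RNAs in gel shifts.

If no B exists or joint repair also fails, an absent rescue may reflect misfolding, misprediction or indirect action. The derivation does not say how often both contacts are required, and evidence on that is sparse. Showing simultaneous occupancy would also require measuring stoichiometry.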